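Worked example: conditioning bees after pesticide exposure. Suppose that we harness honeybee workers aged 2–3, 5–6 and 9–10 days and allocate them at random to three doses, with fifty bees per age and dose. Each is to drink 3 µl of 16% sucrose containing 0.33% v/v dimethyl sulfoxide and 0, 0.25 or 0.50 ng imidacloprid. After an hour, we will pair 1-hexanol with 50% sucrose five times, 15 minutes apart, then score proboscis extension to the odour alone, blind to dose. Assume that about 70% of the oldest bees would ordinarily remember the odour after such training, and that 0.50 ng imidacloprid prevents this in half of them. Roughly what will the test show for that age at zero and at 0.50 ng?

The prediction depends on whether the zero-dose bees behave like ordinary bees, since they also drink dimethyl sulfoxide, which could conceivably alter learning or sucrose sensitivity. However, 0.33% of 3 µl is only 10 nl, or about 11 µg, in an animal weighing roughly 100 mg. To shift the baseline clearly beyond sampling variation, this trace would have to stop around one learner in five from responding. That is unlikely at about 0.01% of body mass, and a slight change in sweetness threshold would matter little with a reward as strong as 50% sucrose. Every group also receives the same amount of solvent, so the comparison still measures the effect of adding imidacloprid.

The stated assumptions can therefore be applied directly. The control response probability is 0.70, and preventing memory in half of those bees leaves 0.35.

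Among the bees aged 9–10 days, about 35 of 50 (70%) should extend the proboscis to the odour at zero dose, and about 17 or 18 of 50 (35%) at 0.50 ng. Each count has a sampling standard deviation of roughly three bees, so the drop should be clear.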